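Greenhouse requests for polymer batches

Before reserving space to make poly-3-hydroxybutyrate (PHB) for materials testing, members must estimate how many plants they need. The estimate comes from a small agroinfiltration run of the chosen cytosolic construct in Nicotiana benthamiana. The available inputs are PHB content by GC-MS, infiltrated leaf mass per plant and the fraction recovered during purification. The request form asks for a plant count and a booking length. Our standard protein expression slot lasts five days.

1. Book through day 13 for both the small run and production. Cytosolic PHB accumulates slowly and may be undetectable after five days despite strong expression, making any plant count based on that slot meaningless.
2. Infiltrate about ten plants with equally mixed pathway and P19 strains at matched density. Mark the areas and include pathway-free controls to establish background.
3. Repeat the infiltration on day 5 in the same areas, controls included, using fresh cultures. Do not omit it untested, because its benefit has not been separated from that of waiting.
4. On day 13, record damage, weigh the usable tissue and measure PHB. Proceed only if the content exceeds the controls and the quantification limit, since noise cannot support a forecast.
5. Calculate plants needed as target PHB in mg divided by the product of mg PHB per gram, grams of usable tissue per plant and fractional recovery. Use fresh weight throughout so that the units agree.
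6. Keep the same schedule in production, since the estimate depends on it. Earlier harvests might work, but require a pilot showing measurable polymer and a new calculation.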